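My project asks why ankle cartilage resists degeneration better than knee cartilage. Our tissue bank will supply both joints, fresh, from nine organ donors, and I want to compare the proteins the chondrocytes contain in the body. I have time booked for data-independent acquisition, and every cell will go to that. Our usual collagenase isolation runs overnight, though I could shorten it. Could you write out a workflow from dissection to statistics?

The decisive step is light fixation ahead of the enzymes. Chondrocytes digested alive remodel several percent of their measurable proteome, with some stress proteins rising tenfold or more. Ankle and knee cells need not react equally, so pairing will not reliably cancel this. Shortening the digest, even with translation blocked, leaves cells signaling and degrading unstable proteins.

1. At dissection, immerse about 1.5 g of fragments per joint in 0.1% paraformaldehyde at 4°C for 2 hours, then rinse with PBS. Do not use 4%, which may make cells and proteins harder to recover.
2. Treat with 0.1% pronase for 1 hour, followed by 0.1% type I collagenase overnight with shaking. Run both at 37°C in high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.
3. Pour through a 100 µm strainer and centrifuge for 5 minutes at roughly 300 × g. Wash away serum and enzymes with PBS, snap-freeze, and keep at −80°C.
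4. Dissolve the pellets in 5% SDS and 50 mM triethylammonium bicarbonate, adding nuclease and protease inhibitors. After reduction, alkylation and acidification, digest on S-Trap columns at 47°C for 2 hours with one part trypsin to ten parts protein by weight.
5. Acquire as booked. About 7,000 quantified proteins is realistic despite the fixative.
6. Test log2 intensities paired by donor, requiring a 1.5-fold difference and a Benjamini-Hochberg adjusted P below 0.05.

Before the main collection, halve cartilage from several donors and fix one half before digestion, the other after. Apply the same statistics. Success means preserved BNIP3 and CDKN1C and much lower HMOX1, NOS2 and MMP3 in the halves fixed first. Failure suggests delay or poor penetration, so try finer pieces. Judge this by protein, as RNA sometimes moves the opposite way.

Describe your profiles as near-native. They lack validation against undigested proteomes, and proteases can still trim surface proteins.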